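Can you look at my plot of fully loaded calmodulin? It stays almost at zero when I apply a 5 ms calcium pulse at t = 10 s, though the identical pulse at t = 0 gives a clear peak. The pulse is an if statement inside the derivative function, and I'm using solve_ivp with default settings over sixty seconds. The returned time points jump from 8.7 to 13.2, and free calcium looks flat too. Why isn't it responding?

The solver is stepping over your pulse. At rest it takes huge steps, and between 8.7 and 13.2 s it never samples those 5 ms. At t = 0, its first evaluation lands inside the pulse.

Integrate in three pieces, from 0 to 10, 10 to 10.005 and 10.005 to 60 s, starting each from the previous final state. Replace the if statement with an influx argument that is nonzero only in the middle piece. I'd use method="LSODA", rtol=1e-6 and, for concentrations in µM, atol=1e-9.

For a quick confirmation, set max_step=0.001 in your existing code. It will run slowly, but both calcium and loaded calmodulin should peak. Adding t_eval points alone won't help, because they only control where the output is reported.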